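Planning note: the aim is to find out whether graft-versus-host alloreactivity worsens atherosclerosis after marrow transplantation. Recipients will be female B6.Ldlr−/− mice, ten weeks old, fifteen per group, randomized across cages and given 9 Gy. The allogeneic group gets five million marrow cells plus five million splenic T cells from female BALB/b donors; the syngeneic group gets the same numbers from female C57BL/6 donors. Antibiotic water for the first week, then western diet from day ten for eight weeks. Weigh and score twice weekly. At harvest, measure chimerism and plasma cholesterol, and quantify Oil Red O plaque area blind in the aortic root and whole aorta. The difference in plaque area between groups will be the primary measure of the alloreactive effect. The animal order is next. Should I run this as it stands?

BALB/b and B6 share H-2b, so this is a minor antigen mismatch, a reasonable way to get alloreactivity mild enough for an eight-week diet study. Using females throughout avoids H-Y responses. Both donors supply Ldlr-positive marrow, which does little to correct the recipients' hypercholesterolemia, and irradiation and antibiotics are matched. Graft-versus-host disease could reduce food intake and cholesterol, but your weights and plasma measurements will help you recognize that.

The harder issue is what the syngeneic group controls for. Marrow transfer into Ldlr−/− mice normally compares donors on the same background, so that the blood cells differ only in the factor under study. The allogeneic versus syngeneic comparison, meanwhile, works well for outcomes that barely occur without alloreactivity. Plaque develops in both your groups, and it is built largely from donor-derived macrophages. Yours would be BALB in one group and B6 in the other. Those backgrounds differ in macrophage behavior, T helper bias and susceptibility to atherosclerosis, with BALB the more resistant. I can't say how much of that resistance would travel with the marrow, since results differ between laboratories, but it could mask a real worsening, and neither chimerism nor cholesterol would separate it from alloreactivity.

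So each donor strain needs its own baseline with little or no graft-versus-host response. Adding only a BALB/b marrow group would help, but would leave the effect of transferring mature T cells mixed in with their alloreactivity.

I'm confident the design should change before you order. Use four groups, giving T cell-depleted BALB/b or B6 marrow, each with or without five million splenic T cells from the same strain. Make the primary measure the plaque difference caused by adding BALB/b T cells minus that caused by adding B6 T cells, and recalculate group size for that interaction. Because BALB/b marrow may engraft less completely without donor T cells after 9 Gy, confirm myeloid and T cell chimerism in a few such recipients before committing the full cohort.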